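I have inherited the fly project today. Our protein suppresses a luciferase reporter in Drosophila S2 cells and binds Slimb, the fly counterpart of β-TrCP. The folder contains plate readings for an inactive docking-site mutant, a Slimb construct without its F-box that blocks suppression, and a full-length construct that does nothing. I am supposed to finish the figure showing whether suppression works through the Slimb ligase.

Both interventions obstruct one site, so I could be excluding an unknown partner. So far, I can claim only a motif requirement.

I need Slimb knockout cells, if viable, plus add-back. I will compare wild type with mutant in each, normalizing to matching empty-vector wells. If the wild type's advantage disappears and then returns with Slimb, that advantage needs the ligase. If it remains, the motif probably has another role. Suppression surviving RNAi would leave the question open.

Precedents are few and conflicting, so I must check this in our cells.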